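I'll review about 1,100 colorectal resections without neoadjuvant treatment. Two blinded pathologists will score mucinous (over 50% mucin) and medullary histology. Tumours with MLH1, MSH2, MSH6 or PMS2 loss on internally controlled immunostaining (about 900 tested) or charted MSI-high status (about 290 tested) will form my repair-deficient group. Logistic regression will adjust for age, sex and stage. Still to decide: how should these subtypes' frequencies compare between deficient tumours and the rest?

Both subtypes should be more frequent in repair-deficient tumours. As rough estimates, I expect mucinous histology in 20–30% versus about 10% of the rest, and medullary histology in 5–15% versus under 1%. Both associations should survive adjustment, although the medullary odds ratio will have a wide interval because cases are few.

Could pooling the assays distort this? Protein loss and microsatellite instability reflect the same defect and agree in roughly 95% of tumours. The few discordant cases, such as MSH6 loss without high instability, would slightly blur the groups but could not create or erase differences this large. I'll keep the pooled definition and report frequencies with adjusted odds ratios.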